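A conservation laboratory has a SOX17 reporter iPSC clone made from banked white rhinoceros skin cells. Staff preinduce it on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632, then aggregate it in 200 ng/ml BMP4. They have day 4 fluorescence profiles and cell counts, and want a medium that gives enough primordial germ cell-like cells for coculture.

Each measured cell has passed through two media. Let p be the fraction that becomes germ cell-like with BMP4 in the first medium alone, and let e(d) be the change caused by dose d in the second. With background b, the observed fraction is approximately

f(d) = b + p + e(d), where e(0) = 0.

Calling the zero dose a negative control assumes p = 0. Copying a high dose assumes e(d) is positive. Neither follows from the fact that specification needs BMP. After BMP4 and WNT activation, p can be large, and in some lines e(d) is negative. Gating away f(0) then discards real germ cell-like cells and makes the best condition look empty.

Background must therefore be measured separately, and zero must compete as a working dose.

1. Estimate b and fix the gate using undifferentiated cells and reporter-free cells.

2. Preinduce as before. Aggregate 6,000 cells per well in Advanced RPMI 1640 with 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Supplement with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 2.5 µM IWR1 and 10 µM each of Y-27632, forskolin and bpV(HOpic).

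3. Test d = 0, 5, 25, 100 and 200 ng/ml with equal replication. The maximum may lie at zero.

4. On day 4, count live cells per aggregate, N(d), and calculate yield as Y(d) = f(d) × N(d). Choose using both f and Y.

5. Verify SOX17, TFAP2C, POU5F1 and NANOS3 in sorted cells, with lowered SOX2.

6. At the chosen dose, recheck IWR1, forskolin and bpV by omitting each in turn.

Evidence for suppression is sparse and its mechanism unproven, so measure the curve anew for every clone. The argument does not extend to a preinduction without BMP4.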